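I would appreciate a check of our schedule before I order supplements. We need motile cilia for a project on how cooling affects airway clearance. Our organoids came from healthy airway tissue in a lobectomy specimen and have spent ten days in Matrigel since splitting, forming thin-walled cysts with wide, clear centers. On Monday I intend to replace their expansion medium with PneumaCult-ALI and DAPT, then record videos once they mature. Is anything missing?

The usual approach is the direct switch you describe, and its flaw is that it assumes a cavity already exists. Cilia normally point inward in Matrigel. Organoids from nasal swabs tend to grow as solid balls, which probably explains why they can finish differentiation with hardly any movement. Those cultures can benefit from four days in growth-factor-free Advanced DMEM/F-12 to open a lumen.

Yours are lung organoids with wide cavities, so go ahead on Monday.

Photograph the wells, then change to PneumaCult-ALI with its supplements, heparin, hydrocortisone and 10 µM DAPT. Replace it every two days. From about a week onward, inspect the inner edge of the cysts at roughly 400×, allowing longer if your line matures slowly. Count beating organoids out of all those present, and confirm cilia by acetylated tubulin staining. Run every cooling experiment at the same culture age.

Laboratories have had mixed results on how much the lumen matters, so verify beating in your first plate before committing the rest.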